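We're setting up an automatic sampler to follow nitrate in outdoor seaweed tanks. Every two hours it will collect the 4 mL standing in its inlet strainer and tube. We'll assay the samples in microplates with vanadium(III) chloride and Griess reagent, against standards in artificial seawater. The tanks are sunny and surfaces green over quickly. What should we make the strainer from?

Consider that each small sample will have a long soak in whatever you choose, while your standards go straight into the plate. Material gathered during handling can inhibit the detection chemistry, and the lost signal then passes for lost analyte. In mass spectrometry, even desalting peptides can backfire, probably partly because polymers come through with them and hamper ionisation.

Copper mesh, the usual choice against algae, could do this to you and exaggerate the seaweed's nitrate uptake. In vanadium-based field analysers, copper intakes lower readings by roughly 20–40%. The reagent probably converts dissolved copper to Cu(I), using up vanadium(III) needed for nitrate reduction, and the Cu(I) apparently destroys the diazonium intermediate. Trouble starts near 2 µM, a level that mesh can exceed in a few millilitres within ten minutes. I suspect that your plates would suffer too, though the size needs measuring.

Choose a plastic strainer and polymer filter, avoid brass connectors, and change the filter often. If you later want a biocidal part, hold the same tank water for two hours in it and in the plastic version, and reject it if its readings fall short by more than replicate scatter.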